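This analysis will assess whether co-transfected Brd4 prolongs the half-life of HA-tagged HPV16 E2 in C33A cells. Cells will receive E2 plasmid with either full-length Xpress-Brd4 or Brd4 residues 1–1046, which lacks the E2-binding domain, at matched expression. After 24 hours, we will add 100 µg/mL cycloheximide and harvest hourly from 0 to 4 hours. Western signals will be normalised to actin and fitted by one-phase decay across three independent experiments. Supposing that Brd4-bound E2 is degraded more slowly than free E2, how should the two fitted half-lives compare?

Your comparison depends on how much E2 is bound and whether it stays protected through the chase. As a rough illustration, take half-lives of one hour for free E2 and five hours for bound E2, with rapid exchange. Binding half the E2 gives an overall half-life of about 1.7 hours, and binding 80% gives about 2.8 hours. After four hours, those would leave roughly 19% and 37%, against 6% for free E2, so hourly sampling should separate them. If E2 greatly outnumbered Brd4, say tenfold, the effect would be small, but co-transfection delivers both plasmids largely to the same cells, and the short life of free E2 limits its accumulation.

Cycloheximide also stops Brd4 synthesis, so the protector could run out. It would need to disappear about as fast as E2 to erase much of the difference. Brd4 is generally the longer-lived protein, and actin barely changes in four hours, so I would not expect trouble. Reprobing for Xpress will show this directly.

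You might also wonder whether plasmid-driven Brd4 produces protection that endogenous levels would not. It could well exaggerate the bound fraction, which limits what you can say about normal cells. However, your question concerns co-transfected Brd4, and the matched truncation controls for the expression burden. Endogenous Brd4 would hide the effect only if it already bound most of the overexpressed E2, which is unlikely.

You should therefore see a longer fitted E2 half-life with full-length Brd4 than with residues 1–1046, with the latter close to that of E2 alone. The size of the increase depends on the bound fraction, so report it as an apparent half-life for the whole pool. Use the same plateau constraint for both fits, and if the full-length curve never falls to half, report its half-life as greater than four hours.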